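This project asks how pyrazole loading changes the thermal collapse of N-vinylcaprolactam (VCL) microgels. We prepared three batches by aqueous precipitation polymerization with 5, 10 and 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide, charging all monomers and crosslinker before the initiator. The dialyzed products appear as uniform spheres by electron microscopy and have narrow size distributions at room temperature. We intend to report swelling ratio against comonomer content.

Measured composition will replace feed in all analyses. This comonomer reacts faster than VCL but can exclude it instead of acquiring a VCL shell. The 15 mol% batch may therefore be almost pure comonomer, and we expect little or no collapse from it. Uniform spheres form either way.

1. We will record proton NMR in deuterated chloroform on a dried portion of mass m grams, with a known amount of benzyl benzoate.
2. A pyrazole signal above 6 ppm, clear of the standard, will give comonomer moles: n = n_standard × (I/H)/(I_standard/H_standard), where I is the integral and H the proton count.
3. Neglecting crosslinker, VCL moles will be v = (m − nM)/139.2, with M the comonomer molar mass. We will report n/(n + v).
4. Sizing at 20 and 50 °C will precede any full ramp. Unchanged size with missing poly(VCL) signals will count as exclusion.

Affected batches will be remade with comonomer added about three minutes after initiation, then reimaged and reassayed, since some enrichment will probably remain.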